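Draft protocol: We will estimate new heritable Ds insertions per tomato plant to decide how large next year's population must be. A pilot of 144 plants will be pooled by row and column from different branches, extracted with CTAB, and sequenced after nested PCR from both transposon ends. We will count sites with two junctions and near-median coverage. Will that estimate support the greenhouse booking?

Comments: The estimate counts whatever survives a recovery step applied to many different sequences. Such steps can persistently miss some members, however plentiful the data. Assemblies of GC-rich bacteria can lack entire gene clusters despite deep coverage, possibly through library bias or collapsed repeats.

Missed junctions would lower your rate and make you grow more plants than necessary. In maize Mutator pools, roughly a quarter of sites show one end, and yields vary enormously, probably with repeat and flanking sequence. Your loss may differ, so measure it. What holds steady in maize is the same insertion's yield across pools, and your count should rest on that agreement.

1. Combine both ends at one coordinate and normalise pool totals.
2. Count sites above background in exactly one row and one column, including faint and one-ended sites.
3. Record the one-ended fraction, and check that row and column counts correlate.
4. Test some weak calls in progeny before booking space.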